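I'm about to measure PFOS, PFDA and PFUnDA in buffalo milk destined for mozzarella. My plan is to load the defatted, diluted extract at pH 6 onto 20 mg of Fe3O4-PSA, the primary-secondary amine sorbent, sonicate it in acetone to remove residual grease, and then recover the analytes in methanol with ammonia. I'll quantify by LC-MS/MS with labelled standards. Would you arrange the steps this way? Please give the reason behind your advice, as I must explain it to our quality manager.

I would make the acetone your analytical fraction. Sonicating the loaded particles in 2 mL for 30 seconds releases enough of these compounds to quantify, without ammonia. Pouring it off as grease would throw PFAS away, and washing with acetonitrile or methanol would release them too. Remove the particles, filter the acetone through 0.22 µm nylon, evaporate, and redissolve in 200 µL of methanol.

You can tell your manager that the release itself is established, but its cause is not. Binding may be partly hydrophobic, with acetone weakening that interaction. This is only a possible explanation, and the advice does not depend on it.

Nor is it known whether acetone removes nearly everything, since standards added before extraction can conceal incomplete elution. If you keep the ammonia step, run spiked milk and a blank, retain every fraction including the loading supernatant, and add labels after collection. Compare each with the spike, adjusted for the portion loaded.

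Investigate any large missing or unbound share first. Include the ammonia fraction if it holds much, and otherwise analyse only the acetone.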